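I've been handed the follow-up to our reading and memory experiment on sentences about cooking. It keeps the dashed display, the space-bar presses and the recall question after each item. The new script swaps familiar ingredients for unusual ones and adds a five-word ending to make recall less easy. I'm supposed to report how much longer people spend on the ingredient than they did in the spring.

The five-word ending catches my eye, because spring's sentences lacked it. I might expect more to remember to encourage care, yet lengthening can make even preceding, untouched words about a quarter faster. That could swallow the ingredient cost, and I can't assume any region is safe.

I'll put the endings on both familiar and unusual versions, match total length, and collect both conditions now. Spring won't be my baseline. The speedup's size is too uncertain to subtract. If I need it, I'll randomly assign readers to familiar items with or without endings.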